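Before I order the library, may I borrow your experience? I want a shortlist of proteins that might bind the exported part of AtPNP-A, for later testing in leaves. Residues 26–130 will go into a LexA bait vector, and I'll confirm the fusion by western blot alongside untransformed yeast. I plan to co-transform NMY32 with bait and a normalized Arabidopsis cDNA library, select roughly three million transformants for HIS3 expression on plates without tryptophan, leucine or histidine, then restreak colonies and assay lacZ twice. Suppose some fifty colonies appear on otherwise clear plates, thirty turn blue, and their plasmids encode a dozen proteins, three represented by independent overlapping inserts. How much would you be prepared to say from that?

My first thought with any LexA bait is whether it turns on the reporters by itself, since the western only tells you that the fusion is made. But every transformant you select carries the bait. If it activated HIS3 enough to support growth, you would get a lawn or many thousands of colonies. Fifty out of three million is about one in 60,000, and the plates are otherwise clear, so self-activation cannot reasonably explain that outcome. Growth needs something that only rare cells have.

Is that something the library insert? Thirty of the fifty also switch on lacZ, which argues against a change affecting only histidine selection. Better still, three proteins turn up as independent overlapping inserts. Repeated recovery from a normalized library is hard to put down to chance, and the shared stretch of each gives you a first idea of the binding region.

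These are still interactions in a yeast nucleus, so for an exported protein I would favour candidates whose recovered region could face the apoplast. The usual retransformation with your bait and an unrelated one will weed out sticky preys as you move towards leaves.

I would be prepared to say that you have a dozen candidate binders of AtPNP-A residues 26–130 in yeast, with the three recovered independently being the best supported. That is the shortlist you wanted, so go ahead and order the library.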